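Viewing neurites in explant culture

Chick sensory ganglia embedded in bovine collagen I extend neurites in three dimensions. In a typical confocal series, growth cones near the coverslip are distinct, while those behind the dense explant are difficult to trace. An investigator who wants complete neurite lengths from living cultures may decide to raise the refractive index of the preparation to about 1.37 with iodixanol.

Embed the ganglion before it meets any iodixanol. The required concentration, about 22% w/v, is seven times a level that can already prevent collagen from assembling into fibrils. A premixed drop should therefore be expected to stay liquid unless the iodixanol is removed. Set the collagen at 37°C for 30–60 minutes, then bathe it in isotonic iodixanol medium, renewed two or three times and retained for imaging. Because effects on finished gels are not established, verify that a soaked, tissue-free drop stays firm. Matrices that must solidify with iodixanol present need covalent crosslinks instead.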